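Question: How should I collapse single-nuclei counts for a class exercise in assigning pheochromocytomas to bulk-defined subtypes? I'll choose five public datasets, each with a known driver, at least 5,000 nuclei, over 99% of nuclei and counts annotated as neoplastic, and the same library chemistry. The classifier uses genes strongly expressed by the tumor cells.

Best answer: You are substituting recovered nuclei for intact tissue, which can change how much each cell type contributes. That is probably why abundant normal nuclei sometimes drag a tumor toward the wrong reference group. Admixed samples thus call for neoplastic-only profiles, verified against paired bulk data since the benefit varies by lab.

For that to happen, though, normal cells must supply an appreciable share of the classifying signal. Yours supply under 1% of counts, and the classifier reads genes that the tumor expresses strongly. Filtered and unfiltered sums would be practically the same. Just add up raw counts across all nuclei per tumor, then normalize, correct for platform and classify as usual.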